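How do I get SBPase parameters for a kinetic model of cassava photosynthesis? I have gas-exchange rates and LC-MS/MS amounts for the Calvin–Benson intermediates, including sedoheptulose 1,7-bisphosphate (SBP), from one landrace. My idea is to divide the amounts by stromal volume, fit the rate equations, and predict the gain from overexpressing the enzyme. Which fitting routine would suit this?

Any routine will mislead you if the substrate concentration is wrong. Around half of cassava's measured SBP, and more in maize, can remain unlabelled in ¹³CO₂. Whether it is a separate pool or a mimicking compound, calibration misses it, and your model would treat it as available substrate.

Run an hour's ¹³CO₂ time course on your landrace, checking that other intermediates label strongly. Scale SBP by its labelled fraction at the plateau, after natural-abundance correction, and then fit. Otherwise, refit with the SBP measurement excluded and trust only predictions that both fits support.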